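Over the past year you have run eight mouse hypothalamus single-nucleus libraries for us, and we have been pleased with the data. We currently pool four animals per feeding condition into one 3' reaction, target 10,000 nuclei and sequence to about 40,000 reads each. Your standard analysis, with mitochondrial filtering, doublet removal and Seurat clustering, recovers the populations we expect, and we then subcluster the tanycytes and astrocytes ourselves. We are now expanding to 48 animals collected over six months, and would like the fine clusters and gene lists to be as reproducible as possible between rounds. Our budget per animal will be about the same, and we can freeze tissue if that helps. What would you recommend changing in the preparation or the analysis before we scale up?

The main change I'd make is to keep each animal identifiable, because pooling hides the variation needed for reproducible gene lists. Pilot nuclear hashing with four animals per reaction, mixing conditions. If labelling is poor, use on-chip multiplexing or several independent pools per condition.

Snap-freeze consistently dissected tissue at the same time of day, store at -80°C, and process in balanced batches with one reagent lot. Check frozen yields first. At about 2,500 nuclei per animal, tanycytes will be scarce, so consider a tighter mediobasal dissection.

For analysis, add ambient RNA correction with CellBender, fix software versions, and map every round onto one reference, keeping only subclusters that recur across animals. Before subclustering, drop Cmss1, Cdk8, Gm42418 and Malat1 from the variable genes, since they can track library even after ambient correction. Review other genes shifting across all cell types in one library, keeping plausible feeding responses. Derive gene lists from per-animal pseudobulk counts in edgeR or DESeq2, with batch in the model.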